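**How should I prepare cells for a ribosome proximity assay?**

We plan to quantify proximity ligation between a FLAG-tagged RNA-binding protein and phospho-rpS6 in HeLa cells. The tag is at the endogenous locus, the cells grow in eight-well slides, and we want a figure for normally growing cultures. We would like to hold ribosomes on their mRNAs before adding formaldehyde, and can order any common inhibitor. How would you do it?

**Best answer**

People usually ask about overexpression artefacts first, but your endogenous tag avoids that concern.

Think instead about adding something to live cells when you want their undisturbed behaviour. Cells respond to experimental tools, and the most forceful tool may leave the least representative sample. Plant biologists meet this when delivering reporter genes into cotton with bacteria. For unknown reasons some strains give much more signal, but they also provoke more wound-gene activity, which can confound the measurement.

Your tool is the inhibitor, and your vulnerable measurement is an association that may need ongoing translation. Pick the firmest block and you risk too few dots, suggesting that the protein rarely visits ribosomes.

Arresting a ribosome does not necessarily trap its regulators. Emetine, or cycloheximide at 200 µg/ml for an hour, can reduce this signal. Both trigger eIF2α phosphorylation, a marker of initiation arrest, so they probably alter the translation state. The evidence is narrow, so check your own protein.

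Start with cycloheximide at 100 µg/ml for 15 minutes at 37 °C and fix straight away. Keep vehicle wells, and blot matching cultures for phosphorylated and total eIF2α. After subtracting knockdown background, the treated-to-vehicle dot ratio should be near one, with phosphorylation unchanged. If either test fails, cut the dose or time, or simply fix untreated cells.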